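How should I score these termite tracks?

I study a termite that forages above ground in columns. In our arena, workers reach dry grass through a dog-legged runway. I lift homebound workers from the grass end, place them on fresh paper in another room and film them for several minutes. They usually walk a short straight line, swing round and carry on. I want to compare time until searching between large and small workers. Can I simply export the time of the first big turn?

**Best answer**

Check where they go afterwards before you export that. In one trail-following ant, individuals removed from a bent route can turn onto the bearing of its next section with neither pheromone nor a familiar view. I can't say whether termites do, but if so, you would be comparing times to a route change.

Measure the homeward bearing of each runway section. Split your tracks at sustained turns; over 60° for at least 20 cm is the ant criterion, which may need rescaling. For each worker class, take the headings θ of the second segments, each from its own origin, and calculate r = √[(mean cos θ)² + (mean sin θ)²]. The Rayleigh statistic for n workers is Z = nr².

If it is significant and the mean's 95% confidence interval covers the nest-side section's bearing, retracing is supported, although you should also check whether they are aiming directly at where home would be. Turning halfway to the expected corner doesn't count against retracing.

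Repeat for later segments, and time search from the first with scattered headings. Be cautious if either class has few workers.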